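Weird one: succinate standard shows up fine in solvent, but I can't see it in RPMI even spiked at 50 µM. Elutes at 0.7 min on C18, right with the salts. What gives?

That's almost certainly ion suppression. RPMI contains over 100 mM salt, and succinate is eluting with it, so even 50 µM can vanish in the electrospray. You need to get it away from the solvent front.

The quickest check is to dilute the medium 1:10 and 1:100 in water, then spike each to the same final succinate concentration and compare with a solvent standard. If the signal returns with dilution, you have your answer. Look across the whole trace too, because bicarbonate in the medium can shift or smear the peak.

I'd first try an aqueous-compatible C18, such as HSS T3, with 0.1% formic acid and a two-minute hold at 0 to 1% organic. The acid keeps succinate protonated and better retained. Inject 1 to 2 µL of tenfold diluted medium, keep organic solvent out of the final sample and divert the salt front to waste. Monitor m/z 117 to 73 in negative mode.

If retention is still poor, switch to a polymeric zwitterionic HILIC column with 20 mM ammonium carbonate and acetonitrile, or derivatize with 3-nitrophenylhydrazine if you're tied to your current column.

For quantification, add succinate-d4 and calibrate in matching medium, though neither will restore a fully suppressed signal. Run methylmalonate once as well, since it shares that transition.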